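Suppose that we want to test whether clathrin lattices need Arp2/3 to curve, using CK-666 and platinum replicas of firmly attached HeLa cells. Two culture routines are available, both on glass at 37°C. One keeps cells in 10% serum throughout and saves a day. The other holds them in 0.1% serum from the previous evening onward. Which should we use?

Either way, inhibited cells will represent cells with no activity, and any remainder can disguise a real dependence. In yeast, an overproduced enzyme with a crippled active site can stop growth just as the normal one does, probably because slight catalysis persists.

Here the remainder is branched actin, which could keep lattices curving and make Arp2/3 seem minor. It stays abundant when CK-666 is given in 2–10% serum, although the reason is uncertain.

Choose the second routine. Allow about 18 hours in 0.1% serum, then four hours with 200 µM drug in 0.1%. Because starvation alone makes flat lattices more frequent, compare with equally starved cells given DMSO. Score branched networks in the same micrographs, and interpret curvature once controls show them and most treated lattices do not.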